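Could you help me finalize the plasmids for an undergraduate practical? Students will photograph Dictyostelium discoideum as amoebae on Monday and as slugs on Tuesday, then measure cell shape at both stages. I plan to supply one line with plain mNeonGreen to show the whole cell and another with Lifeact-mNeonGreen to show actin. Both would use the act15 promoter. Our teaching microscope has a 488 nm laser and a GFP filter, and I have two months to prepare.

I would change both plasmids, or Tuesday's class may have little to see. Each leaves mNeonGreen's C-terminal end unattached, and in that form most of its fluorescence can vanish by the time slugs form, however good Monday looks.

1. Make the whole-cell label with Achilles. Your laser and filter will work.
2. Turn the actin probe around so that it reads mNeonGreen, linker, Lifeact, stop codon. That is better supported than an Achilles version, which is untested with Lifeact.
3. Consider coaA for more even labeling, though it cannot substitute for those changes.
4. Rehearse with the old and new designs, because other groups have had mixed outcomes and your strain may differ. Keep the vector, promoter and exposure fixed. Measure amoebae and the tips and tails of about ten slugs per line, then divide median slug brightness by median amoeba brightness after subtracting background. Avoid designs that score far below Achilles.
5. View complete slugs before mixing in unlabeled cells, watch for aggregates, and confirm the actin pattern with phalloidin.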